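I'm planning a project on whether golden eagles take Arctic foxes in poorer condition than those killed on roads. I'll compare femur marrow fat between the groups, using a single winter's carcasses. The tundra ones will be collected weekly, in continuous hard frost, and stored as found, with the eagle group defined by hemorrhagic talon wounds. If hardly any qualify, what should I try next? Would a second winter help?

Decay is the usual suspect when wounds can't be read, but your hard frost should keep that slight.

Look instead at the entry requirement, which depends on a part of the specimen that something else removes. A rule like that rejects true cases along with false ones, and collecting for longer repeats the loss.

Eagles and corvids need only hours to eat the tissue that would qualify a fox. You could be shelving real kills with usable femurs, and concluding that eagles seldom take foxes.

So go back to the freezer first and open the mouths. Victims sometimes hold feathers there, probably because they bit back, and these can outlast the wounds. Search from the teeth to the back of the throat, photograph what you find, and lift it out with clean forceps for identification by a specialist or by DNA. Then recheck the underside of the neck and shoulder skin for punctures that bled, including on foxes with undamaged skulls. Don't reject a carcass for severed ribs, which feeding eagles can produce. Foxes with eagle feathers in the mouth and no evidence of another killer form a probable group. Its error rate is unknown, so run your fat comparison both with and without it.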